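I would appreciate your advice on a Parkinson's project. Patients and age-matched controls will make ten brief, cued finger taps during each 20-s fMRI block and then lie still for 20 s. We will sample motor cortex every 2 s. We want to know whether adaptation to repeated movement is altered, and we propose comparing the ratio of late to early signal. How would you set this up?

I would replace the ratio with three separate measurements. In a linear model with your schedule, the undershoots of successive events build up, and their depth changes the late signal without any adaptation. Tapping may well behave similarly, which you can check using the rests you already plan to record.

Use the mean at −4, −2 and 0 s from block onset as the baseline for percent change. Average 4–6 s for the transient, 12–20 s for the sustained level and 26–30 s for the offset. Make sure these windows fit the motor timecourse with everyone combined, then put confidence intervals on all three group differences.

Should offsets differ, a reasonable first attempt is to repeat the sustained comparison in patients and controls with similar offsets. If the gap narrows, see whether summed undershoot differences from widely spaced single taps predict it before assigning it to undershoot.

Describe a sustained gap as likely altered adaptation only when transients are comparable and the offsets either agree or can be matched without losing the gap.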